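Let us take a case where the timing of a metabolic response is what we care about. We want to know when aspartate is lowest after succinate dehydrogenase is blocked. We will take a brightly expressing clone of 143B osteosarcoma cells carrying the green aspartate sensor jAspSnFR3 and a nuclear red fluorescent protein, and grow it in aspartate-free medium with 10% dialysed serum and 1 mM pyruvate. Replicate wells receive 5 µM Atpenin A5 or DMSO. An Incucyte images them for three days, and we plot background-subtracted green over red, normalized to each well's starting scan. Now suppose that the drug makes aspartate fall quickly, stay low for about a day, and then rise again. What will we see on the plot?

The sensor brightens within seconds of binding aspartate and dims when it lets go, while the red protein ignores aspartate and corrects for how much fluorescent cell material is in view. The ratio therefore follows the cytosolic pool essentially as fast as we can scan.

We might wonder whether three days of drug could move the ratio by itself. Slower division lets stable proteins accumulate, but that affects both colours and largely cancels, and cytosolic pH is closely regulated in viable cells in buffered medium. To hide our pattern, any remaining drift would have to rival the sensor's substantial response to depletion, which is unlikely. A bright clone also keeps the trough well above background.

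We will therefore see the DMSO wells stay near 1, while the Atpenin wells drop quickly, run along a low floor for about a day, and then climb. The depth is not a linear measure of concentration, but the timing is readable: aspartate is lowest during that broad trough, between the initial fall and the upturn on roughly the second day.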